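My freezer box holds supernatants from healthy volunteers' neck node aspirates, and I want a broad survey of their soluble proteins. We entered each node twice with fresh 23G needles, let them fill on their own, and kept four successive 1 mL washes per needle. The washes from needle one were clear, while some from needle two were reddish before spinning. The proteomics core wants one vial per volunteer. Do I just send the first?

Send the first wash from needle two. Washing dilutes a few microliters about a hundredfold, making recovery the main concern, and the clearer first pass tends to give sparser, less consistent profiles. Adding later washes only dilutes things further. Redness does not establish that blood accounts for the signal. Test that by filling a matching needle with the volunteer's finger-prick blood, washing it out with 1 mL of PBS, and comparing detected proteins after identical processing. This preference has only preliminary support, so run both needles' first washes for a few volunteers if possible.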